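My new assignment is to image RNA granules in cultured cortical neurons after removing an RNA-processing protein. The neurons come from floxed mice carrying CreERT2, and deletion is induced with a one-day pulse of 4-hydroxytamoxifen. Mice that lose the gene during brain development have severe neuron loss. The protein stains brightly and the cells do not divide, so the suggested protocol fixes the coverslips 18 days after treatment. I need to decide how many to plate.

First I must plate enough to fix a set at washout and every two days afterward, so that I can find the earliest day with adequate depletion. Bright staining and lack of division tell me little about how long the protein lasts, because degradation alone could clear it within days. The brain phenotype suggests that neurons may then die, and nothing in the dish will replace them. By day 18, I might be imaging only those that never recombined.

For each set I will stain for NeuN and the target, count neurons per unit area, and score the share without target signal. Cre-negative cultures given the same pulse will supply reference densities. Density times negative share tells me how many informative neurons a coverslip offers. If both numbers decline together, the survivors are increasingly escapers.

I will image granules at the first point where most neurons are negative and density is still near the reference, checking depletion in each preparation. The protein could prove long-lived. Steady density with a still-rising negative share would justify going later.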